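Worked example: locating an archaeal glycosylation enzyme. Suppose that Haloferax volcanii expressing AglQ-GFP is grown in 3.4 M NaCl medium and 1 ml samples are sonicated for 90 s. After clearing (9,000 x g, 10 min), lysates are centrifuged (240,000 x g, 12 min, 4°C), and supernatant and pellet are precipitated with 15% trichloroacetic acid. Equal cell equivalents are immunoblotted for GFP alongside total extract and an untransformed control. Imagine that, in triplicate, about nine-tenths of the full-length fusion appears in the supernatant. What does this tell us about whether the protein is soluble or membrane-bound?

The main concern is whether membranes actually pellet. Sonication makes small vesicles, and the salt that preserves haloarchaeal proteins also raises the liquid's density to roughly 1.14 g/ml and increases its viscosity. Protein-rich membranes, at roughly 1.2 g/ml, should still sink, but several times more slowly than in dilute buffer. Over the short path of a small tube, 12 minutes at 240,000 x g should nevertheless collect a substantial share. Mimicking this result would require about nine-tenths of the membrane to stay suspended, which is much less likely than partial carryover.

Salt could also release a loosely attached protein, but the cytoplasm of this organism is itself molar in salt, so these conditions are less disruptive than they would be for an ordinary bacterium, and they would not extract an integral protein. Trichloroacetic acid denatures GFP, which does not matter for immunoblotting, and comparison with total extract reveals losses. Scoring the full-length band excludes cleaved GFP.

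The result therefore supports AglQ-GFP being predominantly soluble, most likely cytoplasmic, although transient membrane association remains possible. The tenth in the pellet could simply be trapped or aggregated material. Finding the S-layer glycoprotein mainly in the pellet would confirm the separation.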